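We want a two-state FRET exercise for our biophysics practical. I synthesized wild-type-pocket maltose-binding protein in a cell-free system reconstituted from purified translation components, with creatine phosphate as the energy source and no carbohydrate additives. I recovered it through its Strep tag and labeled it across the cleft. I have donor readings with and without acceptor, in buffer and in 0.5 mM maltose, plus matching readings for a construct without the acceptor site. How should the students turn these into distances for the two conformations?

Have them treat the buffer sample as open and the maltose sample as closed. That reading becomes unsafe when MBP folds inside mammalian cells, where the wild-type pocket can apparently capture a host ligand, perhaps glycogen, and keep it through purification. Your protein folded in a defined mixture with no cell extract or added carbohydrate, so it had no such source of ligand. There is no reason to weaken the pocket with W340A.

1. Confirm saturation using occupancy = [L]/(Kd + [L]). A Kd of about 2 µM gives over 99% at 0.5 mM.
2. For each condition, calculate Q, the donor fluorescence with acceptor divided by that without it.
3. Correct for nonspecific quenching using E = 1 − Q/Qcontrol, where the control lacks the acceptor site.
4. Calculate r = R₀(1/E − 1)^(1/6) and compare each value with the matching crystal distance.

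The students should find that maltose shortens the distance by roughly the predicted amount. A somewhat smaller change is normal, because a spread of probe positions flattens the dependence of efficiency on distance.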